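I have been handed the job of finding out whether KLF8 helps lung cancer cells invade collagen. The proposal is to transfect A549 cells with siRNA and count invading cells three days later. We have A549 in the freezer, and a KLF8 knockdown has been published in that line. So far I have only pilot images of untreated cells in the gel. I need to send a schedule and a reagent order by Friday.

Relative qPCR sets the control to one however faint its signal, so a knockdown plot cannot tell me how much transcript was there. A blot may mislead too, if the antibody binds something else. In fact, KLF8 mRNA is nearly absent from untreated A549, so I would expect either no effect or an off-target one.

I can verify that before ordering. I will pull untreated A549 samples from several unrelated RNA-seq studies, since nobody selected those for a KLF8 result. For each, I will divide KLF8 by the protein-coding total and multiply by a million. Values consistently below about one, with the modest housekeeping gene TBP well detected, mean changing the plan.

Our stock could differ, so I will test it beside other candidate lines under invasion conditions, using intron-spanning qPCR with positive, no-reverse-transcriptase and no-template controls. A Ct in the mid-thirties, or roughly five or more cycles behind TBP, is a warning. I also need an antibody validated on positive and negative lysates.

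Friday's schedule will make clear expression a condition for starting. If A549 fails, I will move to a line that passes.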